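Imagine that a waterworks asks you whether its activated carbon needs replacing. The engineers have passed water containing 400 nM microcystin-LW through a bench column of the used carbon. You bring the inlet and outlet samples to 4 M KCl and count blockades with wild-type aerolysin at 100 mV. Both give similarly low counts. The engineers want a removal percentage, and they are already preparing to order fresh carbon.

You cannot calculate removal yet. This pore grabs microcystins efficiently and hangs on, and too much produces two-level blockades that often refuse to clear. Very different concentrations can then give equally poor counts. Although MC-LR works at about 50 nM, MC-LW needs 25 nM or less. So dilute both samples twentyfold in the same electrolyte, and shorten the dwells by applying 160 mV. Confirm that events have one level and return to baseline. Then convert their frequencies to concentrations using blanks and a matching MC-LW calibration. Percentage removal is 100 × (1 − outlet/inlet).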